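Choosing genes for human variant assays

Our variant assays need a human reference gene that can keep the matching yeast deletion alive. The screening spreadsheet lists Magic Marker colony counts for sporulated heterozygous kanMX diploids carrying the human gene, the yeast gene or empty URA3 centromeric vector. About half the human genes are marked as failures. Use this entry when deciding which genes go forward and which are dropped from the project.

Those failures rest on plating alone, which can overlook roughly a third of rescuing genes, yeast's own included.

1. Dissect tetrads from every failure and both controls nonselectively, so all spores can be scored.
2. Wait a week, because partial rescue is slow.
3. Keep genes with recurring G418-resistant, Ura+, 5-FOA-sensitive spores, even small or third survivors, because these show plasmid-dependent rescue.
4. Drop others only with sound controls and about fifteen plasmid-bearing wild-type spores, which indicate adequate sampling.
5. Track reversed calls, because evidence is limited and other labs' findings vary.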